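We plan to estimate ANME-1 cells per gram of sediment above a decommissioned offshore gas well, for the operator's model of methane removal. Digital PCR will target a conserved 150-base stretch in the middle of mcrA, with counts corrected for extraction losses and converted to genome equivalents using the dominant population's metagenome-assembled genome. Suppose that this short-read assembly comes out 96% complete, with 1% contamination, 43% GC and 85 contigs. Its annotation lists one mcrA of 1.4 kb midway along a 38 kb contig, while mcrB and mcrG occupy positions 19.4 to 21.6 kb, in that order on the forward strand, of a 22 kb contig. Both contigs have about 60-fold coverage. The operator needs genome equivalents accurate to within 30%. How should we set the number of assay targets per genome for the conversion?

The annotation suggests one target per genome, but a genome with two nearly identical mcrA copies could give the same annotation, because short reads can collapse repeats. Completeness of 96% and low contamination do not exclude this, since they score marker genes rather than the resolution of repeats.

The gene positions matter here. Normally mcrA closely follows mcrB and mcrG in ANME-1. Your mcrG ends only 22 − 21.6 = 0.4 kb from the contig's end, so the assembly stops about where mcrA should be. Yet the listed mcrA has roughly (38 − 1.4)/2 = 18.3 kb on either side, so it cannot simply be that operon's continuation.

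The operon could really be split, with one mcrA and a coincidental break. The isolated gene could also belong to another organism, although matching coverage makes that less likely. A duplication would explain both observations, with one copy standing alone and another following mcrG, where the repeat broke the assembly.

Nor does 60-fold coverage rule this out. Doubling the depth over 1.4 kb would raise the contig average only to 60 × (38 + 1.4)/38, or about 62-fold.

Your conserved assay would probably amplify both copies. If they separate into different partitions, dividing by one would double the estimate, far outside your 30% tolerance, and correcting for extraction would not help.

I would provisionally use two targets per genome, with moderate confidence, since the second copy is inferred. Before giving the operator a figure, remap the reads and compare depth over the assay region with that of single-copy genes of similar GC content, expecting about 120-fold against 60-fold. Also amplify and sequence from mcrG through the assay site to establish whether the missing copy exists, and let those results fix the divisor.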